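"The worms still learn, so this neuron does nothing" is an easy mistake. Silencing one nematode neuron type can spare odour learning, even though releasing that same type from a broader block restores lost learning. Its partners probably stand in for it. In general, an unchanged outcome may mean that something else has taken over.

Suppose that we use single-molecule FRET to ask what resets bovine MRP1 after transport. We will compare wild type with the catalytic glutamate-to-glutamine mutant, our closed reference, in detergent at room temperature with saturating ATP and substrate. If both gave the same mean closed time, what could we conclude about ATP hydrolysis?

Again, one component is disabled and only the outcome is scored, so a replacement would be invisible.

| Role | Worm | MRP1 |
|---|---|---|
| Disabled part | One neuron type | Hydrolysis |
| Outcome | Learning | Reopening |
| Replacement | Probably other neurons | Reversal of closure |

Concluding that wild type resets without hydrolysis would underrate that reaction. Wild type hydrolyses and then opens, while the mutant retreats the way it came.

Remember that this mutation need not extend closure. Both MRP1 routes happen to take about 30 seconds, whereas mutant TmrAB stays shut for tens of minutes. Closed structures cannot distinguish these behaviours. To find a lasting reference, test the mutant and wild type treated with 1 mM orthovanadate, keeping 5 mM Mg-ATP and substrate present. Since vanadate sometimes closes only a minority, measure both occupancy and bleaching-corrected dwell time, and require clearly longer dwells than in untrapped wild type.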